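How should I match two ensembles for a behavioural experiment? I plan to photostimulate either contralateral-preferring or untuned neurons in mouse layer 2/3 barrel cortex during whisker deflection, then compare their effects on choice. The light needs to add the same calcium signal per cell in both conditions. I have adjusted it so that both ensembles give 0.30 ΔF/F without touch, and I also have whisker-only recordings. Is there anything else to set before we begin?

Neurons well driven by the whiskers respond to touch plus light at about the sum of their separate responses, whereas untuned and ipsilateral-preferring neurons fall roughly 0.1 ΔF/F short. Your ensembles will therefore probably stop matching during deflection. Light should still add 0.30 to the driven cells, but only about 0.20 to the others. A difference in choice could then reflect how much activity you added.

Match them during touch instead. Interleave light, whisker, combined and blank trials, calling the first three mean responses P, S and C. The added signal is C − S, and the shortfall is P + S − C. Leave the driven cells' settings alone, since they should need no compensation, and adjust the untuned cells' power until C − S agrees. Remeasure after each adjustment, because the shortfall may vary with P and the evidence for 0.1 is narrow.

Also verify each target's tuning on separate trials. Few cells respond strongly to both light and touch, so your nominally tuned ensemble may be mostly untuned. Split it by class before averaging.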